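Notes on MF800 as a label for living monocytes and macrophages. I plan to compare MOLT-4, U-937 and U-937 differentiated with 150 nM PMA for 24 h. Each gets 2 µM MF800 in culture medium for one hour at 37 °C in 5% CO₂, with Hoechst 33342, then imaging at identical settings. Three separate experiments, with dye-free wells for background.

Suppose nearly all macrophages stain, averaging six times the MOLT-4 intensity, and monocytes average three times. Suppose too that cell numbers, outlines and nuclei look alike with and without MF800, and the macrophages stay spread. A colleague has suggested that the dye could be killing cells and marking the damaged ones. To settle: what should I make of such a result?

The obvious reading is that MF800 labels living cells and favours the monocyte lineage, with U-937 monocytes three times as bright as MOLT-4, and differentiation doubling the signal again.

That would be undone if the dye damaged cells and then entered through leaky membranes, so that brightness reflected injury. Since nearly all the macrophages stain, though, it would have to injure nearly all of them within one hour at 2 µM. Killing that fast and that widespread should be conspicuous, with cells rounding, blebbing, swelling or lifting off, and nuclei shrinking or condensing. Instead the macrophages stay spread, and numbers, outlines and nuclei match the wells without MF800. Hoechst enters live and dead cells alike, so the evidence is the normal appearance of the nuclei rather than the fact that they stain. A few dying cells, which any culture contains, could give scattered bright spots but could not account for labelling across the whole population. Toxicity that took many hours to develop would not explain a signal already present in intact-looking cells at one hour.

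The obvious reading holds. I would report that 2 µM MF800 for one hour labels living U-937 monocytes and PMA-differentiated macrophages at about three and six times the MOLT-4 intensity, with no visible damage under these conditions. I would give the background-subtracted means and their spread across the three experiments.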